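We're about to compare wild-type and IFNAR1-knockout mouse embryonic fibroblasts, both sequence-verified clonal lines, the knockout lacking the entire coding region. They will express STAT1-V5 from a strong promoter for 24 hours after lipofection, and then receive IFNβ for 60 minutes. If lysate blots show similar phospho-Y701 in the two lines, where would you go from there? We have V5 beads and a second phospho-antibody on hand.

A leaky knockout would be the common guess, but a verified clone without the coding region has no receptor to leak. Consider instead what your lines have in common, which is a large artificial supply of the measured protein. Surplus alone can sometimes put a signaling molecule into its active state, hiding differences farther upstream.

STAT1 is a case in point: transient overexpression can bring about Y701 phosphorylation without type I interferon signaling. The kinase is unknown, as is the reason that some labs get clean results. Where it happens, an unresponsive line looks competent. Neither the beads nor another antibody would help, because the phosphate is real and sits on the tagged protein.

Repeat the comparison with untransfected, empty-vector and STAT1-V5 cultures of each genotype, splitting every one into untreated and treated wells. Blot input lysates and score the tagged and native bands separately. Don't treat native STAT1 in transfected wild-type wells as a clean reference, since it can become phosphorylated too. If the genotypes separate without plasmid but converge with STAT1-V5, the construct is implicated, and you should take your answer from the untransfected cells.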